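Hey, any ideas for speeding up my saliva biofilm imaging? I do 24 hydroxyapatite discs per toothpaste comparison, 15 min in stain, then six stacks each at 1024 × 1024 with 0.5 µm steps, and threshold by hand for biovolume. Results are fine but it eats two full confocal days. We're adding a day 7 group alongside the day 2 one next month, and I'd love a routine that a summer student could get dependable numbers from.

I'd switch to 512 × 512 with 1 µm steps and automate the thresholding. That should cut scanning roughly fourfold, and biovolume comparisons rarely need finer sampling. Check first by downsampling some existing stacks and confirming that the toothpaste differences hold.

For the student's routine:

- Stain the next disc while the current one scans, keeping the delay before imaging constant.
- Save a preset with bidirectional scanning, minimal averaging and fixed positions away from the rim. Four fields may be enough if your old data give similar disc means, since the disc is the replicate.
- Batch process in BiofilmQ or Fiji with one threshold method, such as Otsu, checked against about 20 hand-scored stacks. Include nearly bare discs, where automatic methods can mistake background for biofilm.
- Code the discs, randomise their order and include a stained sterile blank.

Pilot a few day 7 discs before next month. Thicker biofilm can look hollow because stain or light fails to reach the base, which would understate biovolume. Check side views for signal down to the disc, and compare 15 with 30 minutes of staining. If longer staining doesn't help, try increasing laser power with depth. If the base stays dark, report thickness and add a bulk measure such as extracted DNA.

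Have the student repeat a few of your discs before starting real comparisons.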